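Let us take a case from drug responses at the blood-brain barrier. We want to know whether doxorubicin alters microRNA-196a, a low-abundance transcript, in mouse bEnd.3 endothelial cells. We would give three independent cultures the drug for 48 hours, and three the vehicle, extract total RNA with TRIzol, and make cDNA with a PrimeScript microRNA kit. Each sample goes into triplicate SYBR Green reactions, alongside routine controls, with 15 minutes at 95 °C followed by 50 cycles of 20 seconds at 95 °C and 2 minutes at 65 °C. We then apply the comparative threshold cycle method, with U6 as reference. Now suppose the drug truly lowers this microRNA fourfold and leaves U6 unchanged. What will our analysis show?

We begin with the fact that an efficient PCR doubles its product in each cycle. A sample with one quarter as much template therefore needs two extra cycles to reach the threshold. Since U6 is unchanged, subtracting its threshold cycle corrects for differences in RNA input without removing the drug's effect.

With a scarce target and 50 cycles, we might wonder about primer dimers, which SYBR Green also detects. They would shrink the apparent difference only if they contributed appreciable signal by the time the real product crossed the threshold. Running further cycles does not move a crossing that has already happened, annealing at 65 °C discourages mispriming, and our routine no-template controls and melting curves would reveal such interference. We have no particular reason to expect it.

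A two-cycle shift is also well above the usual replicate scatter of roughly a few tenths of a cycle. We will find a ΔΔCt of about +2 and a relative expression of about 0.25, showing that doxorubicin lowers microRNA-196a roughly fourfold.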